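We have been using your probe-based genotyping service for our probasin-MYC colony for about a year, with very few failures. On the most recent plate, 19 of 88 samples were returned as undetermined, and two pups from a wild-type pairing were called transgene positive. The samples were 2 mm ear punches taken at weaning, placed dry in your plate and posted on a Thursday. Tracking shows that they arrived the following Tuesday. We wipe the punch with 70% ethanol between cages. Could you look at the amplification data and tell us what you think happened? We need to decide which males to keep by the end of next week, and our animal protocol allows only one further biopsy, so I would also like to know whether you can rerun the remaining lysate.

My best bet is that the punches degraded during five days in transit, with carryover explaining the two positives. I can't access your amplification data or lysate, as I'm not the genotyping provider, so ask them today to rerun those 21 samples and your candidate males, neat and diluted 1:5. Request the curves, controls and plate map too.

Late or absent internal control signals suggest degraded or insufficient DNA, which cleanup and concentration may rescue. Improvement on dilution indicates inhibition. Failures clustered by row or edge suggest a processing fault, which a rerun should fix.

In the unexpected positives, a transgene signal several cycles later than in true carriers, relative to the internal control, suggests carryover. Ethanol doesn't destroy DNA, and contaminated lysate will test positive again. A full-strength signal points to a sample swap or misidentified parent, so check the cage records and retest the parents.

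Keep unresolved males, and save the final biopsy for those still ambiguous on Monday. Use a fresh punch for each, or clean it between animals with 10% bleach, water and then ethanol. Send the samples chilled overnight with expedited testing booked, freezing half of each as a backup for in-house PCR.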